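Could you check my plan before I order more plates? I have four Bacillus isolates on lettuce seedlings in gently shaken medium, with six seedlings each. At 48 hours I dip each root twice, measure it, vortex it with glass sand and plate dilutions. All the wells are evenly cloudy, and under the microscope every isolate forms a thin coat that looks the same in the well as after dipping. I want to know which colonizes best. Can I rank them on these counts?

Yes, go ahead. Counts from rinsed roots underrate a strain when it builds bulky, clumped biofilm that tears away during handling. That calls for also measuring its spread to a sterile seedling. Your isolates stay dispersed and their coats survive dipping, so the population you want is reaching the tube.

For each root, multiply colonies by the dilution factor and suspension volume, then divide by plated volume and root length to get CFU/mm. Rank the isolates by mean log CFU/mm, with confidence intervals, and keep the two dips identical throughout.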